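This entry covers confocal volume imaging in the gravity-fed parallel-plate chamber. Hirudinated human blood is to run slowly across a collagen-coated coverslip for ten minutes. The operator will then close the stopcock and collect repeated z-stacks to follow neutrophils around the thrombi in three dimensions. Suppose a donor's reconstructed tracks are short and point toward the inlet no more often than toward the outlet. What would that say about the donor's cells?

Each track joins a cell's positions in successive stacks, so these tracks record only behavior after the stopcock closes. Healthy neutrophils crawl preferentially upstream in slowly flowing hirudinated blood over collagen. When flow stops, they slow down and lose that bias. Short, undirected tracks are therefore expected even from a healthy donor and do not establish a defect. Assess the donor as follows.

1. Coat the coverslip with 0.2 mg/mL fibrillar type I collagen for 90 minutes at 37 °C, and anticoagulate with 525 ATU/mL hirudin. These belong to a setup that works as a whole, so reproduce it before making changes.

2. Mix the dyes into the blood. This avoids a rinse, which matters because washout at 200 s⁻¹ also slows the cells and removes their bias.

3. Leave the stopcock open and maintain the reservoir level to give 100 s⁻¹ at the wall throughout acquisition. This is the essential correction. At 200 s⁻¹ fewer donors show clear thrombus-directed movement, and at 300 s⁻¹ most cells go downstream. If stacks blur, shorten exposures or take fewer planes.

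4. Measure speed, angle to the flow and distance to the nearest thrombus, since speed alone says nothing about guidance. Use random tracks matched in length and speed to judge how much proximity would arise by chance.

5. Include several healthy donors, because most, but not all, show clear proximity.

6. Validate any necessary buffer or plasma rinse on a few healthy donors. Run two chambers per donor at equal shear rates and confirm an upstream bias. At ten minutes, switch one to rinse fluid and one to more whole blood, which controls for time and handling. Compare speed and direction at matched times. Keep the blood if only rinsed cells decline, investigate time or switching if both decline, and allow the rinse for that window if neither declines.

Repeat the donor's run under continuous blood flow before reporting any abnormality.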